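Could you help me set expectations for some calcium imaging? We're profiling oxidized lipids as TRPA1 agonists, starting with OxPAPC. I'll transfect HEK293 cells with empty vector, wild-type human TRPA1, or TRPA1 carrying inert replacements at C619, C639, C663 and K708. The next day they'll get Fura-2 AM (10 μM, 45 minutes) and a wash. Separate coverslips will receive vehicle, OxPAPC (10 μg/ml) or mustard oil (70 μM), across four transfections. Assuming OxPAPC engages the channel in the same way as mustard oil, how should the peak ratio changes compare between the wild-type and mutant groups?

I start from how mustard oil opens TRPA1: it covalently modifies cytoplasmic cysteines, with K708 supporting a residual response when those are gone. Replacing all four should remove most sensitivity to any electrophile that works the same way.

What else differs between my two groups? The mutant might fail to fold, reach the surface or open, and mustard oil couldn't reveal that, since it should fail either way. To explain a flat trace, though, the defect would have to disable most of the channels. Human TRPA1 altered at these positions is known to retain responses to non-electrophilic agonists, so I think that is unlikely. A closing application of carvacrol would confirm function in your cells.

I also wonder whether background cancels. An oxidized lipid could raise calcium through membrane damage or endogenous receptors, which vehicle wouldn't reproduce. However, 10 μg/ml is only roughly 12 μM, and empty-vector cells receive the same lipid, dye and transfection treatment. Any such signal should be small and shared, lifting the floor without erasing the difference.

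I would therefore expect wild-type cells to give a clear rise in peak 340/380 ratio with both agonists, probably larger and faster with mustard oil. The mutant's responses to both should be much smaller, at or slightly above empty-vector levels, and vehicle should leave all groups flat. That pattern would support OxPAPC depending on this set of residues, without identifying which one it modifies.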